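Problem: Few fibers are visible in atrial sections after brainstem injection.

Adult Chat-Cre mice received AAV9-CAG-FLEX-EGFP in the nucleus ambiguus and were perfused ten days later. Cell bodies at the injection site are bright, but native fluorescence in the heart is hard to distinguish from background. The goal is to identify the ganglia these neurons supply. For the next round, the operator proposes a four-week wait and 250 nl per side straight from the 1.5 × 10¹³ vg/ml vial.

Remedy: Extend the wait, but use far less virus than proposed. Labeling the heart takes three to four weeks, and abrupt toxicity has been reported two to three weeks after AAV delivery to the ventrolateral medulla. Health at day ten therefore says little about tolerance.

Add 2 µl of stock to 18 µl of chilled sterile PBS to obtain 1.5 × 10¹² vg/ml. On the right side only, make three 50 nl deposits roughly 300 µm apart along the nucleus, leaving the pipette for five minutes each time. This delivers about 2.3 × 10⁸ vg.

Recover the signal through histology. Use antibodies against GFP and PGP9.5 to show fibers and ganglia, and suppress background with 0.1% Sudan Black. Verify that brainstem labeling spares the dorsal motor nucleus of the vagus, another source of cardiac axons.

Precaution: This dose rests on practical experience, and the cause of the toxicity is unknown. Take a few mice to the final time point before operating on the rest. Record weight, respiration and activity every day against predefined humane endpoints, and cut the dose further if late illness appears.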